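This method is for detecting acquired durlobactam resistance in *Mycobacterium abscessus*, whether comparing isolates or assessing a mutation. In laboratory derivatives of the type strain ATCC 19977, broth microdilution misses resistance that is plain on agar. Loss of the penicillin-binding protein PonA1 raises the minimum inhibitory concentration (MIC) more than sixteenfold on Middlebrook 7H10 agar read at five days. In 7H9 broth read at three days, the MIC doubles at most, which is within ordinary assay variation. Resistant mutants with changes in either of two other genes show a smaller gap, rising four- to eightfold on agar and twofold in broth.

The reason for the gap is unknown. Surface growth might limit drug diffusion or alter cell physiology, but the longer incubation or different medium could instead be responsible.

Use agar dilution to look for this resistance. Prepare 7H10 agar in 48-well plates with twofold durlobactam dilutions from about 1 to at least 128 mg/L, plus drug-free wells. Adjust cultures to an OD600 of 0.05 and spot 15 µL per well, testing the suspect isolate alongside its baseline and the type strain. Incubate for five days (37 °C is a reasonable choice), then read the lowest concentration that prevents visible growth. Expect about 8 mg/L for the type strain, 32 to 64 mg/L for moderate resistance and over 128 mg/L for PonA1 loss. A repeatable rise of at least fourfold over baseline is a reasonable working threshold, though it is not a clinical breakpoint.

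One way to follow up a rise is to sequence the isolate and inspect *ponA1*, although an intact gene does not exclude resistance. If an isolate has a *ponA1* frameshift or premature stop but an unchanged broth MIC, retest it on agar. Report each MIC with its medium and reading time, and do not assume that either predicts the response to treatment.

The gap is established for durlobactam alone in the type strain background. For clinical isolates, other subspecies, Mueller-Hinton broth or durlobactam–β-lactam combinations, add an agar plate as a cheap precaution when you suspect resistance. Before changing a whole testing routine in those settings, run a baseline and a suspect isolate in duplicate on agar and in your usual broth, reading both at days three and five. If broth also shows a rise of at least fourfold, it is adequate for that isolate at that reading time.

Broth remains the standard method for routine susceptibility testing. When the question is acquired durlobactam resistance, default to agar dilution, and do not rule resistance out on an unchanged broth MIC.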